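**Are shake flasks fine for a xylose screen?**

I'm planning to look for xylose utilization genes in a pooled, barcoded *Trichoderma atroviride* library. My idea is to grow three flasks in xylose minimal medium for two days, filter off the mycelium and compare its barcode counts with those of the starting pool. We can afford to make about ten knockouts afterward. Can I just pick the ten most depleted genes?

Each score comes from a mutant's share of the nuclei you harvest, relative to its starting share. In this species, those scores barely correlate between replicates of liquid mycelium (R near 0.1), whereas fresh conidia from agar give roughly 0.6. Severe pathway defects show up either way, but most liquid xylose hits don't reappear on plates, so you could waste knockouts.

The reason for the gap is unsettled, and it might narrow once xylose is scored against glucose, so test that first. From one spore pool, with identically prepared starting samples, set up both sugars in triplicate in flasks and on agar. Collect mycelium at 48 hours, and new conidia after 84 hours at 28 °C. Using xylose-versus-glucose scores, compare replicate correlation, scatter and depletion of known pathway mutants.

If both formats do comparably well, keep your flasks. If agar stays clearly ahead, screen spore to spore, and choose knockouts among genes with log2 fitness below −1.5 and t below −3 against both the starting pool and glucose.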